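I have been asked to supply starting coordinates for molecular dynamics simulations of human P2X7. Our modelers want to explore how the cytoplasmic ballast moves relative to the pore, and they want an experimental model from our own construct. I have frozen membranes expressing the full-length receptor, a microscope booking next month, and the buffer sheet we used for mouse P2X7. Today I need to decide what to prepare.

Working backward, the simulations need ballast coordinates, and I can only build those if the map has density there. That depends on how I extract the protein. The mouse sheet calls for 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), but human P2X7 needs roughly double that sterol. Following the sheet could give me a convincing ectodomain and pore with little to trace on the cytoplasmic side. Worse, the modelers might take that gap as evidence of natural motion.

I will therefore solubilize at 40 mM DDM and 17 mM CHS. My 100 mL extraction takes 2.04 g DDM and 1.03 g CHS Tris salt, with time set aside for sonicating the stock. The later buffers can stay as written.

Before promising coordinates, I will classify an early dataset in 3D and count the fraction of particles showing cap, anchor and ballast. A low fraction despite a full-length gel band would send me back to the CHS, because 17 mM is only a working value and has not been optimized.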